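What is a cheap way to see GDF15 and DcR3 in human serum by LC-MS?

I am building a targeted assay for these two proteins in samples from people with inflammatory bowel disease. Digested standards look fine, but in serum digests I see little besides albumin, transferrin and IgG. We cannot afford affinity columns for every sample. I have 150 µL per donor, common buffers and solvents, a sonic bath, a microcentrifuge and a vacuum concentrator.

Both targets are small enough for acetonitrile depletion, provided you dilute the serum in plain water. Add 150 µL of water to your 150 µL of serum, followed by 450 µL of acetonitrile. Mix, sonicate for 10 minutes at 20 °C, and pellet at 12,000 × g for 10 minutes. Dry the supernatant in your concentrator. At this 60% concentration, most abundant proteins should fall by around nine tenths or more.

PBS with 50% solvent sounds kinder, but it hurts you twice. Albumin has not finished precipitating, and the added salt encourages your markers to precipitate early. Nor do you need urea to free them from albumin, as acetonitrile is itself a partial denaturant.

Before using donor samples, try spare serum at 45–70% in steps of five, since the window is not well established at every dilution. Run a stained gel and a separate immunoblot for each marker on both fractions, and keep the lowest percentage that works. Then check recovery with intact proteins added before and after precipitation. Levels near 1 ng/mL may also require size exclusion.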